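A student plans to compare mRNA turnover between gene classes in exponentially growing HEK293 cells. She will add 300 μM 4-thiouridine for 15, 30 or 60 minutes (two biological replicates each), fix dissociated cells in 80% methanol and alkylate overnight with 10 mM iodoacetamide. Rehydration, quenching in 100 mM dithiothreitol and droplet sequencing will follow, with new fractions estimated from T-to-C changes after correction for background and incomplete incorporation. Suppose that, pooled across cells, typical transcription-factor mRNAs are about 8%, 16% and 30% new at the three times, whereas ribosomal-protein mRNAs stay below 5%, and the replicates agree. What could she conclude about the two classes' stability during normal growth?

The label must enter the nucleotide pool, become incorporated into RNA, and be alkylated and read as a conversion. Slow uptake would depress the earliest point, but 8%, 16% and 30% all give a first-order rate near 0.35 per hour, leaving little room for a lag. Incomplete incorporation is corrected, and losses during fixation or capture should affect old and new copies similarly. A severalfold, class-specific loss of new molecules would be needed to erase the contrast, which is implausible.

Thiouridine can itself disturb ribosomal RNA processing, splicing and expression, particularly with long exposures. At 300 μM for at most an hour, effects on these mRNAs should be modest, and the constant rate argues against a developing disturbance.

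Growth also adds new RNA without any decay. A roughly 24-hour doubling contributes about 3% per hour, which matters little for the transcription factors but could explain much of the ribosomal-protein signal.

She can conclude that typical transcription-factor mRNAs are much less stable during normal growth, with half-lives of about two hours. Ribosomal-protein mRNAs have half-lives exceeding roughly 13 hours, possibly by a wide margin, so they are at least six to seven times longer-lived. This short pulse supports that lower bound rather than a precise value.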